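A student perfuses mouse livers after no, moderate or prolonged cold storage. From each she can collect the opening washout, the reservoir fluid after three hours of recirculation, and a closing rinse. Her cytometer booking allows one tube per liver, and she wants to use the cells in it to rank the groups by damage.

Severely cold-injured livers can yield few intact hepatocytes at first and many later.

**Which tube should she favor?** She should use the mixed reservoir, which accumulates late release, and calculate 100 × hepatocytes / all nucleated cells.

**What could the washout tell her wrongly?** It could make prolonged storage look gentler than moderate storage, with a share several times lower.

**Can she assume this holds in mice?** No, the evidence is thin and comes from rats. She should first pilot all three fractions to see which orders all three conditions correctly.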